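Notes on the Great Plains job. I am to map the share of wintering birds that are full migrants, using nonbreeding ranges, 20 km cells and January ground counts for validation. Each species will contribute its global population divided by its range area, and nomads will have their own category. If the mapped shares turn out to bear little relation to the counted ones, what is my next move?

A seasonal mismatch is the obvious suspect, but both the ranges and the counts describe winter.

I'm less comfortable with using one coarse number to set a contribution at every location. An adjustment like that pays only if the distortion it removes exceeds the noise it introduces, and where commonness has little to do with category, there is little distortion to remove.

A numerous migrant blackbird, concentrated in a few roosting districts, would inflate the migrant share throughout its range. Errors of that sort probably explain why these weights can erase nearly all agreement for this metric. I could end up dismissing usable range maps.

Giving all species the same weight usually tracks counts of individuals at least as well, so I'll recalculate each cell as full migrant species divided by all species. I'll compare R² and slope at widely spaced, held-out sites, using one species set for both versions. If weighting shows no advantage, I'll drop it and restore any species that lack population estimates.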